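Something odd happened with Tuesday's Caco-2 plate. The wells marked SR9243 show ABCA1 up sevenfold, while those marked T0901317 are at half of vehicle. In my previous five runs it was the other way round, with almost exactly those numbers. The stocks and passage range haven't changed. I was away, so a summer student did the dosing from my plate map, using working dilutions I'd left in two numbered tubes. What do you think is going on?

The two compounds were almost certainly swapped. T0901317 is an agonist that should raise ABCA1, and SR9243 is an inverse agonist that should lower it. Getting your usual values in the opposite wells is just what a swap would produce, whereas degraded drug or a change in the cells would hardly reverse both so neatly.

The numbered tubes are the likeliest place for it to have happened, either because the key was ambiguous or because the dilutions went into the opposite tubes. Ask the student to show you which number went into which wells, without suggesting the answer, and compare that with your notes. The other possibilities are a plate turned around relative to the map, or samples mislabeled during RNA extraction or qPCR setup. Check whether rotating your layout would exchange those groups while leaving the vehicle wells looking normal, and compare the qPCR sample sheet with the tube labels.

If the working dilutions are still around, you can test them directly. Dose fresh cells with tube 1, tube 2, new dilutions of each named stock and vehicle, using your usual concentrations and timing, and measure ABCA1. If the tube you intended as SR9243 induces it, the mix-up happened when the tubes were filled or recorded. If both behave as intended, it happened at dosing or later. If the tubes are gone, just repeat the plate with fresh dilutions, which I'd expect to restore your usual pattern. Running SREBF1 on Tuesday's cDNA can confirm that the whole LXR response is reversed, but it won't tell you where the swap occurred.

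Record Tuesday's plate as a suspected swap and leave it out of the analysis, since relabeling it from the results alone would be circular. Your five earlier runs still stand. For the next handover, put the compound name and concentration on each tube, use the same names on the map, and mark A1 on both plate and lid.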